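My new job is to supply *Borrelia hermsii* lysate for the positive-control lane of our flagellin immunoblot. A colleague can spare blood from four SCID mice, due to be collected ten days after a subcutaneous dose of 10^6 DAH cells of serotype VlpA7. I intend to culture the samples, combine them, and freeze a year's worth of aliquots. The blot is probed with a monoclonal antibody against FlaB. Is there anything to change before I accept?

The host and the date make me pause. Cultures from SCID blood at that dose and time usually contain the original serotype plus a switched one. The bacteria replace their expressed vmp gene by gene conversion whether or not antibody is present, and the original type lingers because the animals cannot mount an adaptive response.

If I were supplying VlpA7 antigen, that would change my plan. I would want the inoculum and the day-3 and day-10 blood typed, with and without outgrowth, and I would try the earlier bleed if only the later one proved mixed.

But my antibody recognizes FlaB. Flagellin is encoded separately from the variable surface proteins, and a cell that changes serotype goes on making the same flagellin. Founder and variant will contribute to the same band. No result from typing the expression locus could make me reject a tube, so I have no reason to order it or to ask my colleague for a different day.

What I need is enough material and consistent aliquots.

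1. I will grow each sample in our usual BSK-II medium with rabbit serum.
2. I will check by dark-field microscopy for healthy spirochetes and discard any contaminated culture.
3. I will count the cells in exponential phase and combine the cultures.
4. I will wash them in PBS so that serum proteins do not distort the lane.
5. I will lyse them in sample buffer and blot a dilution series to choose a load that gives a clear, unsaturated band.
6. I will freeze single-use portions labeled "DAH lysate, FlaB control, serotype not determined."

The day-10 blood suits this purpose, so I will accept it and pool the cultures as intended.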